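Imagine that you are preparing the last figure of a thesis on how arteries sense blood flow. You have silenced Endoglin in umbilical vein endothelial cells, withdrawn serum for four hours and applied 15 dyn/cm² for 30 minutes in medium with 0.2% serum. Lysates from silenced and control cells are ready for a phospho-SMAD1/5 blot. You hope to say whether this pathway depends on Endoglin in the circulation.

The number that would stop a vascular biologist is 0.2%. Serum is your source of BMP9 and BMP10, the ligands Endoglin helps capture. Multiply that fraction by 0.5–15 ng/mL of circulating BMP9 and you get just 1–30 pg/mL. The receptor, ALK1, needs around 50 pg/mL for half its maximal response. Expect silencing to weaken your band, then, under a shortage that normal blood does not impose.

Build the figure around cells that never leave complete medium with 20% serum. Include static, low-shear and high-shear slides, raising the flow gradually for long high-shear runs. Harvest at half an hour and again after a day, and compare silenced with control cells within each condition. Your existing lysates become the ligand-poor comparison.

Why two harvests? With plentiful ligand, the early defect disappears, while after a day the silenced cells carry more pSMAD1/5 at either shear. Your original plan would miss that reversal.

This picture comes from cultured cells and is unconfirmed in vessels. Serum also contains much besides BMP9, so check whether adding BMP9 alone rescues the low-serum response.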